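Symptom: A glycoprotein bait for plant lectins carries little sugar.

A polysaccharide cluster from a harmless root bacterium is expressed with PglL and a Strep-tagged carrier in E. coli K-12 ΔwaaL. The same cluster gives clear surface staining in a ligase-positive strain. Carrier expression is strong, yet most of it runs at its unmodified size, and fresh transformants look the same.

**Possible cause:** The host's remaining O-antigen genes may be interfering. Neither the natural wbbL disruption nor the waaL deletion removes them. Surface staining proves only that the foreign glycan is synthesized.

**Check:** Quantify an unsaturated tag blot. After background subtraction, conversion is the entire ladder divided by ladder plus unmodified band. Confirm the ladder using antiglycan serum and cells lacking PglL. If conversion proves high, leave the host alone.

**Action:** If it is low, try removing wbbH through wbbL before adjusting induction. Use Lambda Red, excise the marker, and preserve wecA and precursor supply. Induce old and new hosts, carrying the same plasmids, with 1 mM IPTG at OD600 0.6-0.8 for 10-12 hours at 30 °C. Adopt the mutant only if purified conjugate sugar per litre also rises, since a drop in carrier can inflate conversion.

**Limits:** The deletion helps greatly in some systems, but its value for this glycan is unknown. A decline may mean the pathway borrowed a deleted enzyme. If nothing changes, examine glycan supply and PglL expression.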